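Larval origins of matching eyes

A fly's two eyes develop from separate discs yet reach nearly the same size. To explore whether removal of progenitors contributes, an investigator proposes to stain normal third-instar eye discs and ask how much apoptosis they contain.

Stain for cleaved Dcp-1 as well as cleaved Caspase-3, using separate sibling discs. Caspase-3 can detect induced death yet miss a natural band that Dcp-1 reveals just anterior to the furrow. This contrast awaits measurement, and laboratories obtain differing results, so quantify that region's positive fraction in your own controls. Confirm any signal by progenitor knockdown of reaper, hid and grim, which nearly removes it and makes eyes larger, more variable and less symmetric. Use Dcp-1 if it alone shows a confirmed band. If both stains are blank, try TUNEL before dismissing apoptosis.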